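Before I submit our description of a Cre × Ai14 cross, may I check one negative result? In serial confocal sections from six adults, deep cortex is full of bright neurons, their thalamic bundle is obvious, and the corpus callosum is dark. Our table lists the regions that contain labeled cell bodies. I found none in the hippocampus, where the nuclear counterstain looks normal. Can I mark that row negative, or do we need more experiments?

Mark it negative, using the words "no reporter-positive cell bodies were detected." A blank region in a reporter cross becomes misleading when it is used to deny a projection, because thin, scattered axons can go unseen even beside a bright tract. That claim would call for strong Cre-dependent viral labeling on one side and a search of the target. Your table, however, scores cell bodies, which Ai14 shows well individually, and you have searched serial sections for them. The existing images support the entry, so go ahead.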